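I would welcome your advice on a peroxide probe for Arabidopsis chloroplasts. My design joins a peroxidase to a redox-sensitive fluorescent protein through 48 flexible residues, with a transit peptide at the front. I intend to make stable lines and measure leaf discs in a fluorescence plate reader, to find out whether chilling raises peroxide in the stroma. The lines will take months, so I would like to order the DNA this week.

Order two or three linker lengths, and look at where each goes before making stable lines. A transit peptide does not guarantee delivery, and a plate reader pools light from the whole disc without showing its source.

The precedent is a different sensor, the NADPH reporter NTRC–roGFP2. In bench experience, its 45-residue version fails to accumulate in chloroplasts, although it expresses in the cytosol. Its 30-residue version gets there. That does not set a length limit for your probe, but it justifies a quick check.

1. Build versions with 48, 38 and 30 linker residues, using the same vector and transit peptide.
2. Express them transiently in leaves, and image them against chlorophyll fluorescence.
3. If targeting fails, try a shorter linker first. Leave changes to its composition or the transit peptide until afterward.
4. Check that the version you favor still responds to peroxide.

Make your stable lines from a responsive version that accumulates in chloroplasts, and confirm its location in those lines before chilling any discs.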